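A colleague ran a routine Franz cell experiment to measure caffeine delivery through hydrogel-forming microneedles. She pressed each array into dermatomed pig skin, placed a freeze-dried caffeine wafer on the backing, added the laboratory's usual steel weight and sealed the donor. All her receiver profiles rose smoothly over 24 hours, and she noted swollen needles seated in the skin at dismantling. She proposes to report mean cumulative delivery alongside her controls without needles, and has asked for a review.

A hasty verdict that weighted arrays need repeating would discard a sound experiment. Weights become unreliable when the donor is flooded with a liquid such as PEG 400 and the array sits under something loose and permeable. The needles can then come out before taking up water from the skin, remain unswollen and deliver nothing. That situation calls for a rigid open grid clamped over a thin spacer before the liquid goes in.

Her reservoir was a solid wafer. No liquid had to pass through the weight, which could bear directly on the wafer and array. A conventional weight is appropriate here, and the swollen, seated needles confirm that it held.

She should proceed as proposed. For each time point, multiply the receiver concentration by the receiver volume and add the amounts withdrawn in all earlier samples. Divide by the caffeine loaded in the wafer and multiply by 100 to obtain the percentage delivered. Report the mean, standard deviation and number of cells beside the controls.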